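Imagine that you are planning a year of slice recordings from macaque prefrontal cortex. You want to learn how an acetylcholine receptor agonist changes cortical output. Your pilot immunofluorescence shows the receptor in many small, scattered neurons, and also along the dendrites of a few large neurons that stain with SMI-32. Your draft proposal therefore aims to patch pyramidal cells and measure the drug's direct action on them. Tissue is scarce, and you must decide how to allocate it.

Notice that the whole year depends on what those few large neurons are. You have learned SMI-32 as a pyramidal marker, but it also stains certain large multipolar cells, probably interneurons. If your receptor lives only in interneurons, those are precisely the cells in which the two stains will meet. You could spend your tissue patching neurons that lack the receptor.

So leave "pyramidal" out of the draft for now, even with "putative" in front. Return to the confocal and follow the dendrites home. Do you find a pyramidal soma with one main trunk climbing toward the pia, or several similar dendrites spreading like spokes? Next, stain the same area for the receptor and neurogranin, an independent principal-cell marker. Keep the receptor staining unchanged, or you may lose overlap merely by dimming it.

An apical trunk plus neurogranin overlap supports your proposal. Spokes without overlap tell you to look for direct effects in interneurons. A split verdict leaves the question open. We have only sparse, qualitative evidence about these cells, so let your own sections decide.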